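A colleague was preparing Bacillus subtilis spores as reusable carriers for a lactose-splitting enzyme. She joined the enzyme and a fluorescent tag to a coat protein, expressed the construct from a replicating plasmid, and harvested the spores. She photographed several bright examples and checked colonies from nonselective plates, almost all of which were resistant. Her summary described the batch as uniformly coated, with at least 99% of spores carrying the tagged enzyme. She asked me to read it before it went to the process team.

The photographs show that the fusion can reach some spores, and the plates show that viable spores kept the marker. Neither establishes uniform coating. A spore is labeled only if its mother cell makes the fusion and the protein matures, assembles and remains in place. With plasmid expression, a sizable share can stay dark even at better than 99% retention. Choosing bright examples to photograph hides that share.

I recommended withdrawing the percentage and doing the following.

First, count the existing batch. Mark a few hundred spores in brightfield, switch to fluorescence, and score each against untagged spores at identical settings. For n marked spores, report p = fluorescent spores / n and the standard error sqrt(p(1 − p)/n).

Second, compare 1 − p with the drug-sensitive fraction of that same batch. Darkness beyond that fraction is not explained by marker loss. Its cause is uncertain, so a plasmid segregation model cannot replace the count.

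Third, and most important for a uniform product, place a single copy of the construct at amyE, retaining the coat gene's promoter and ribosome binding site. Score both strains across independent preparations. Integration generally trades brightness for consistency, with more than about 90% of spores labeled. That expectation comes from exosporium fusions in one species. For an enzyme on the coat, she should anticipate incomplete labeling and let her measurements establish how much.

Fourth, if many spores remain dark, image cells during sporulation to see whether the fusion is never expressed, fails to assemble or is lost later. Signal that stays in the cytoplasm is a reason to try the other tag orientation. A strain making unfused fluorescent protein will check for nonspecific sticking.

The revised summary should list marker retention and the fluorescent fraction as separate measurements. Enzyme activity needs its own assay, since a glowing tag does not prove that its partner works.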